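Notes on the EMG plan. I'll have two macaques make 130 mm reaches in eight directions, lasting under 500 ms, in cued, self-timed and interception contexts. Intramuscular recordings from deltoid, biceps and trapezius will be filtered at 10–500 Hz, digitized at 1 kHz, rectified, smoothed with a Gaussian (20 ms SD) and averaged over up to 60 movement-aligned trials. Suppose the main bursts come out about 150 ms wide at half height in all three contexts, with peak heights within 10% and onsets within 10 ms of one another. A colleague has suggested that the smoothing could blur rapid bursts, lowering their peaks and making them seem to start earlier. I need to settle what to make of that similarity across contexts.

Let's put the kernel next to the burst. A Gaussian with a 20 ms SD is about 47 ms wide at half height. For roughly Gaussian bursts, widths add in quadrature, so our measured 150 ms implies about 142 ms before smoothing. We have broadened the burst by about 5% and lowered its peak by about 5%. An onset defined at a tenth of peak moves earlier by roughly 7 ms, somewhat more if the rise is abrupt.

Could that be hiding a difference between contexts? Suppose one really had a 100 ms burst. We would measure about 110 ms, which is easily distinguished from 150. To dominate the result, the kernel would need to be about as wide as the bursts, and it is only a third as wide. We also apply the same kernel to similarly shaped bursts, so the small shifts are largely shared. We could lose fine structure lasting a few tens of milliseconds, but our comparison concerns the main bursts.

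We can therefore take the similarity as real: the trial-averaged bursts in these muscles have closely matched size, duration and timing across contexts. We should report the kernel and note that absolute onsets are slightly early, but the analysis can stand.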